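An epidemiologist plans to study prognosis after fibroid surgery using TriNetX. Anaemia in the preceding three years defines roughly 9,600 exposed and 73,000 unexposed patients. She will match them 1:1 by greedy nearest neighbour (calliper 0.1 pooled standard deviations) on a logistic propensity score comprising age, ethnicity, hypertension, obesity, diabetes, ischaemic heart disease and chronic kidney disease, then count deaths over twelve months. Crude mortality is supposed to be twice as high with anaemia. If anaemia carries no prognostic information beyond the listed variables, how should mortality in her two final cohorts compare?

Let's imagine that we finish with a tidy balance table and still get a false mortality difference, and then ask where it could have come from. One candidate is the score itself. Balanced means can hide different age tails or different combinations of illnesses, and deaths after fibroid surgery will cluster in the few older women with kidney or heart disease. To preserve anything like a twofold excess, though, those women would have to remain heavily overrepresented in one cohort. We have more than seven potential controls per exposed patient, a tight calliper and mostly binary covariates, so close matches should be plentiful and greedy matching should rarely run short. Any remaining imbalance should be small.

The step that the balance table cannot see at all is the recording of deaths. Anaemic women may stay in closer contact with their hospital, so their deaths could be captured more completely. To manufacture a doubling, we would have to capture only half as large a share of deaths among the controls. Both groups had surgery within contributing health systems, and we follow them for only a year, so a modest difference is possible but one that large is unlikely. We might also think of cancer or the severity of kidney disease, but if anaemia signalled either, it would carry extra prognostic information, which we have assumed it does not.

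So we should expect about equal twelve-month mortality in two cohorts of close to 9,600 each, with a risk ratio near 1. The crude doubling disappears because matching selects unexposed women who share the anaemic group's risk profile. The anaemic rate should barely move, while the comparison rate rises to meet it. At a rough mortality of a few per thousand, we would see only a few dozen deaths per cohort, so the interval around that ratio will be fairly wide.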